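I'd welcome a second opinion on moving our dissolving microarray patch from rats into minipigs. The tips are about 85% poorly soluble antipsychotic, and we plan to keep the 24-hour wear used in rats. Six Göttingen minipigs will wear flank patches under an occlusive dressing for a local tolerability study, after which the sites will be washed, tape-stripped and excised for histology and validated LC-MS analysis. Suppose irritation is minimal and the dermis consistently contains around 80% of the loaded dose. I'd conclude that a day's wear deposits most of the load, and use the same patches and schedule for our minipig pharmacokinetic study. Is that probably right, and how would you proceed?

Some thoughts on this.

What changes between rats and minipigs? Pig skin is thicker, and tips with so little soluble matrix might insert or detach poorly. That would worry me if you were relying on rat data or on the appearance of used patches. But you will measure drug in minipig dermis directly. Poor insertion would not consistently leave 80% there.

Could surface residue be posing as delivered drug? Washing and tape stripping should remove most of it. Some could remain in follicles or shallow needle tracks, but I doubt that could account for most of the load in the dermal sample. A validated assay also makes a large recovery error unlikely.

Does it matter that LC-MS counts solid and dissolved drug alike? It would if you were claiming absorption. You are claiming deposition, and solid particles in the dermis are the expected depot for a poorly soluble drug. They might dissolve slowly, and some might be shed as the skin heals. How much reaches the blood, and when, is what the pharmacokinetic study is there to measure.

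Is the tolerability setup a fair stand-in for that study? The species, patch and wear time match. Occlusion probably helps the tips hydrate and separate, so I would treat the dressing as part of the dose procedure and keep it, along with the flank site. Minimal irritation also makes it unlikely that damaged skin explains the good delivery.

With those results, I would be fairly confident that a day's wear deposits most of the load. Go ahead with the same patches and 24-hour schedule, and sample long enough to capture a slow depot's terminal phase.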